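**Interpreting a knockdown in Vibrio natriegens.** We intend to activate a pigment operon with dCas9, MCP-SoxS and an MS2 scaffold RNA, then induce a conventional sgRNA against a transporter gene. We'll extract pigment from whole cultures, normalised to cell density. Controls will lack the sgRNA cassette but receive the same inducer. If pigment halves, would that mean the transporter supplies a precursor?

**Best answer:** Most people would ask whether the inducer itself affects pigment, but your controls receive it too.

I'd look instead at adding a second consumer while something both require stays constant. Each then gets a smaller share, and a response can fade with its own machinery intact. A fungus on agar gives an example: a distant bacterium can make it produce colour, but dense fungal growth barely responds, possibly because each cell receives too little of the signal.

Your rationed item is dCas9. If the sgRNA takes most of it, the operon loses activation and pigment falls, whatever the transporter does. You could end up assigning it a false function.

In E. coli, a plain sgRNA seems to capture dCas9 more effectively than an MS2 guide, and needs no target to interfere. Not every lab sees this, and I can only suspect it in Vibrio. Rebuild the repressor on your activator's MS2 scaffold and target it downstream of the transporter's promoter. In E. coli, that position still represses even with SoxS recruited, but verify your knockdown by RT-qPCR. Keep both guides moderately expressed, and add a matched guide with no binding site. Pursue the precursor idea only if that control spares the pigment while the real guide lowers it.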